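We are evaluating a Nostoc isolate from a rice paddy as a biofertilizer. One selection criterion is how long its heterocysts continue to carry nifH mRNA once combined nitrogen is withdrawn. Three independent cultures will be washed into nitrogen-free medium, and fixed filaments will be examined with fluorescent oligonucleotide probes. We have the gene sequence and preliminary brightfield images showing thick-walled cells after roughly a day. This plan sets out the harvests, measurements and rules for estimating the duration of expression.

**Stopping rule.** A negative harvest will not end collection. In ethanol-permeabilized Anabaena, heterocysts can lose signal at about one day and regain it by about two. The likely cause is an envelope that is tightest when new. Using the first blank as our endpoint could therefore badly understate duration. The explanation is unproven and the timing may not transfer to Nostoc, so we will map it ourselves.

1. We will harvest at 12, 18, 24, 32, 40, 48 and 72 hours, reserving material for RNA extraction.
2. Formaldehyde-fixed filaments will receive 70% ethanol for one hour at room temperature, four hours at 4°C, and a final hour at room temperature.
3. Separate aliquots will receive 40–48 TAMRA-labeled 20-nucleotide probes tiling the nifH-containing transcript, a ribosomal RNA probe, or no probe. Specificity will remain provisional unless a mutant lacking the target region becomes available.
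4. We will excite at 561 nm and record 565–580 nm for probe and 660–700 nm for pigment.
5. A scorer blind to probe signal will classify low-pigment cells as developing or mature by envelope thickness. Late positives will count as newly differentiating only if their morphology says so.
6. Heterocysts will be judged against unprobed cells of matching stage. For vegetative cells only, we will subtract k times pigment signal from probe signal, where k is their unprobed probe-to-pigment ratio.

**Interpretation.** Harvests in which heterocysts lack both nifH and ribosomal signal will be recorded as unmeasurable. We will conclude that expression has fallen only where access is demonstrated and RT-qPCR agrees. Labeled fractions will be reported for each stage and time, with the caveat that late positives may represent only aging heterocysts.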